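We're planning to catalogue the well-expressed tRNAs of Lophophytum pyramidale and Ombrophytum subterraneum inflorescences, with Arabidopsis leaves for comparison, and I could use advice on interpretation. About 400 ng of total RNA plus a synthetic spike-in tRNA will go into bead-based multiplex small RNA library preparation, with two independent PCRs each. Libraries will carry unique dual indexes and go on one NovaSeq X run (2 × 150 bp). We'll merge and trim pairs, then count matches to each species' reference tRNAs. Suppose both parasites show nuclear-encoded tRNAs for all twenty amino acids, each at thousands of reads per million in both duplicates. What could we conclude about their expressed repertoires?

This kind of sequencing counts tRNA molecules that have been ligated to adapters, reverse-transcribed and amplified. Structure and base modifications make some tRNAs easier to recover than others, so a high count is good evidence of expression but only a rough measure of relative abundance. Reads are assigned to libraries by their indexes, and then to genes by their sequences.

With everything on one patterned flow cell, I would consider whether reads from one library could fill gaps in another's repertoire. Index hopping typically affects roughly 0.1–2% of reads, but with unique dual indexes, a single hop creates an invalid pair that is discarded. Misassignment requires both indexes to change to another library's pair. Even allowing a generous one in ten thousand for that, a tRNA at 100,000 reads per million would contribute only about ten per million to a similarly sized library. Your counts are at least a hundred times higher. Physical carryover would need to reach the percent level or more, which would be gross mixing and should be obvious from species-specific sequences.

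You could conclude that both Lophophytum and Ombrophytum express nuclear-encoded tRNAs for all twenty amino acids in their inflorescences, with the duplicates showing that detection is reproducible across PCRs. At the level of amino acid families, both expressed repertoires are complete, and you can go ahead and tabulate them by anticodon alongside Arabidopsis.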